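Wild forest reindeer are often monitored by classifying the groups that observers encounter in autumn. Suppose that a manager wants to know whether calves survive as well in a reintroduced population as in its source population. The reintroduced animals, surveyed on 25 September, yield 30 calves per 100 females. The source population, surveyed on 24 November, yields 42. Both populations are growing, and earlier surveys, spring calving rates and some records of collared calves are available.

Most people would subtract one ratio from the other and call the gap of twelve an underestimate, because the source calves had two more months in which to die. Yet observed ratios can increase as autumn advances, possibly because females with young are the last to enter conspicuous groups. In growing woodland caribou herds, two months may add roughly twenty calves per 100 females, while declining herds may show little change. These figures rest on limited observational evidence and may not transfer to reindeer.

Begin with the earlier surveys. Fit ratio = intercept + b × day of year + c × year, allowing each population a random intercept and treating periods of growth and decline separately. Verify that dates vary enough, independently of year, for b to be estimated.

Next, select a common day within the sampled season and subtract b × (survey day − common day) from each ratio. The gap here becomes 12 − 60b. Recompute it with the upper and lower confidence limits of b, whatever its significance, and incorporate the sampling error of both counts. Where records are inadequate, use the caribou figures, and a slight decrease, as scenarios. If the gap could plausibly be zero, the surveys do not establish a difference in survival.

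To obtain survival itself, divide adjusted calves per female by the proportion of females that calved. This requires negligible adult female mortality, and the result is too low if barren females went unseen in spring.

Finally, compare with collared calves followed to the common day. Samples dominated by early births overstate survival, so fit a Cox model using collaring date as a proxy for birth date, and weight its predictions by the population's birth-date distribution. Agreement is often incomplete.

The adjustment is unnecessary when dates match, although grouping can still vary. Do not apply these slopes outside autumn or to nearly complete counts.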